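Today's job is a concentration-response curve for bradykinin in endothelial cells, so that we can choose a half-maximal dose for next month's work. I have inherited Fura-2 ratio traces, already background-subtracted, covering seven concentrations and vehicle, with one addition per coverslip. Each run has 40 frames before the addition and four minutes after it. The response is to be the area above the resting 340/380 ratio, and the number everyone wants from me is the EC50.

My EC50 can only be as good as those areas, and an area accumulates every error in the baseline. I cannot assume the resting ratio holds still, because the 340 and 380 signals may dim at different speeds. Against a fixed baseline, upward drift would make low doses look effective, while downward drift could cancel them.

I therefore need a drift estimate for every coverslip. I'll fit its mean trace over the first 40 frames, provided they are quiet, with D(t) = a·exp(−bt), leaving the sign of b open. The closing frames stay out. High doses especially may leave calcium elevated, so anchoring there would squash the top of my curve.

After projecting D forward, I'll convert each cell's ratio to R(t)·D(0)/D(t), subtract its corrected resting level, and integrate over the four minutes. Vehicle runs should then lie flat, with areas near zero.

Then I can fit the Hill equation to the coverslip means. Before recommending a dose, I'll vary each b within its error and see how much the EC50 moves.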